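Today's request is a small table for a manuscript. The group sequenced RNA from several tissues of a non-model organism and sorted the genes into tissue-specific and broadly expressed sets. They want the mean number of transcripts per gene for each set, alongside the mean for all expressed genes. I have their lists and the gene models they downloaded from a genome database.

Those means depend on whether the database kept every transcript it could have. I'll tally the whole annotation first. If the counts halt sharply, especially with a crowd at the maximum, I'll suspect a software limit and regard that value as a lower bound. Averaging it as exact could flatten a real contrast.

In that case, my table gets a column for the fraction at the maximum, and those genes come out of all three means. A footnote will say that the means cover only the remaining genes. If counts trail off gradually, I'll average everything.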